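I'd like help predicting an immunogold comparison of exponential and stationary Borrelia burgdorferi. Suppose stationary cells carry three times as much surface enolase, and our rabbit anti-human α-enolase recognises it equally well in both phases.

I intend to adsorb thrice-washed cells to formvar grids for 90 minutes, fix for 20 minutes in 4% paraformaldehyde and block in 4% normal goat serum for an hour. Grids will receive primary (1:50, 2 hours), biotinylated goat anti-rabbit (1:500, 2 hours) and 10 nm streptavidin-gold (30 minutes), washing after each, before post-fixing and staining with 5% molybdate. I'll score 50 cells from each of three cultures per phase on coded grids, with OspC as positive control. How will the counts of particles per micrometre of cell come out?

We have several layers between enolase and gold, so one particle won't equal one molecule. Both phases get the same amplification, though, so we need to ask what could distort the ratio.

Could we run out of room? A cell about 0.3 µm wide offers space for roughly a hundred or more antibody and gold complexes per micrometre. A minor surface protein detected with a cross-reacting antibody should fall well below that.

Next, we wash and adsorb the cells before fixing, which could remove some enolase or damage the fragile outer membrane. Similar fractional losses leave our ratio intact, and stationary cells would have to retain only a third as much of their pool to erase it. Nothing here suggests that. Cytoplasmic enolase also stays behind the inner membrane, since we use no detergent or solvent.

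Finally, if the medium contains rabbit serum, our secondary could detect residual rabbit IgG. Background equal to the exponential signal would turn threefold into twofold. Three washes and the later grid incubations should remove nearly all free IgG, leaving only an adherent residue. OspC cannot measure that, but a no-primary grid for each phase lets us subtract it.

We should therefore see clearly more gold on stationary cells, approaching three times as many particles per micrometre, with background pulling the raw ratio down somewhat. Individual cells will vary and particles may cluster, but scoring per micrometre already allows for differences in cell length.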